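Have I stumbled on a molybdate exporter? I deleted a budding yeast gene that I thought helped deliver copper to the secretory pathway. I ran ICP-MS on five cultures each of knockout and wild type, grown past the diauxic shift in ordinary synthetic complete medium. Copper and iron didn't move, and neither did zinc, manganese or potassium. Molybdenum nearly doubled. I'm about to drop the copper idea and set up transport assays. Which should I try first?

Test iron status first, because your copper idea still fits. Fet3 needs copper to drive high-affinity iron uptake. When that system fails in sufficient medium, Mo can rise without significant changes in Fe, Cu, Co, Mn or Zn. Normal totals therefore do not clear your gene.

Compare knockout and wild type for growth with an iron chelator such as BPS, and measure iron-regulon transcripts. Then supplement separately with iron and copper. Restored growth and normal Mo would support a supply defect.

The main rival is mitochondrial dysfunction. Your normal K and Mn make it less likely, but some mitochondrial mutants raise only Mo, as do some general transcription mutants. Plate on glycerol with and without each supplement. Record spent-medium pH too, since acidification might make molybdate stick to cell walls, although that is unproven.

The Mo-only pattern has limited support, so run fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type through your exact protocol. Score low Fe and Cu as well as high Mo, since uptake mutants behave differently between labs. Save the molybdate assays until those results are in.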